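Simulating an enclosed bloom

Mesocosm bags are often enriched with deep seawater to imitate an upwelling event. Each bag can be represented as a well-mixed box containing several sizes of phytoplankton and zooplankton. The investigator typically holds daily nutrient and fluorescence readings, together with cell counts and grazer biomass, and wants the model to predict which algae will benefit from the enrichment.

Make each grazer's feeding threshold increase with its body volume before fitting any other parameter. Begin with T = 0.012·V^0.27, where V is in µm³ and T is in mmol C/m³. Sum that grazer's prey, weighted by size preference, to obtain F, and take X = max(F − T, 0). Specific ingestion, to be divided among the prey, is gmax·X/(X + k)·(1 − exp(−ΛX)). Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

Enrichment alone does not guarantee a simulated diatom bloom. When every grazer eases off at the same food level, picoplankton can prevail and diatoms become the rarest group, although total pigment looks realistic. The likely cause is excessive shelter for cells that already excel at nutrient uptake. Moving a common threshold up or down is unlikely to help.

The scaling comes from regional modeling and awaits experimental confirmation. For an enclosure, therefore, also run a coefficient of 0.025 and a common-threshold control, and judge all three by group biomass, succession and the ratio of zooplankton to phytoplankton carbon.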